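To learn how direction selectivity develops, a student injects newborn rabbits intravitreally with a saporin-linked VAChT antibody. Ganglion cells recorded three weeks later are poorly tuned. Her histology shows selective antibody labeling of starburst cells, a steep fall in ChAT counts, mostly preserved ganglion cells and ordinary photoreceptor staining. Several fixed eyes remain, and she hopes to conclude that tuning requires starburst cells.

None of her stains reveals horizontal cells, which occupy the outer edge of the inner nuclear layer. To see why that matters, follow the injection to the recording. The conjugate enters living, immature tissue, where death depends on which cells take it up and how vulnerable they are. Binding in fixed sections measures neither property. Horizontal cells can thus disappear as extensively as starburst cells while all her checks look reassuring, and ganglion cell responses reflect the whole damaged circuit.

The required control is therefore a census across the retinal depth. She should cut vertical sections at the recording age and matched eccentricity, establish calbindin labeling in control rabbits, and use it alongside ChAT and Brn3a, with DAPI for thickness. Because pooling conceals sparse populations, she should separate classes by position and shape. Each loss is 1 − (treated cells per millimeter / control cells per millimeter), with animals as replicates.

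Evidence for this collateral damage is narrow, and rabbits may escape it. If a second marker confirms it here, her experiment shows only that the treatment impairs tuning.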